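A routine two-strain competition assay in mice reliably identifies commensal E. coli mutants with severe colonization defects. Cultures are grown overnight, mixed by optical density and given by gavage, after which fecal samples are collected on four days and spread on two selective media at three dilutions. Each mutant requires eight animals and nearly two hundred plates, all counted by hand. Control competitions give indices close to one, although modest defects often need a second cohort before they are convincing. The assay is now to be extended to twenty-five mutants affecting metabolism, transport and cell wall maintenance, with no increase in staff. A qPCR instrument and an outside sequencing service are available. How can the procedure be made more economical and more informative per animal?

I would barcode the strains and compete them as a pool, using amplicon sequencing in place of differential plating. All twenty-five mutants can then be measured in two cohorts of about eight mice, compared with two hundred mice for pairwise tests.

Insert short tags with shared primer sites at one neutral chromosomal location, such as the Tn7 attachment site. Make two or three independently tagged isolates per mutant to expose secondary mutations, and five or six tagged wild types, whose scatter shows how much drift occurs in each animal. Include a known severe mutant as a positive control.

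Grow the strains separately, mix them with wild type making up about half the pool, and give your usual dose. Freeze three samples of the inoculum, so that results rest on measured starting proportions. Spread the mice over at least four cages, since cage mates exchange strains. Keep the four sampling days, add cecal contents at the end, and passage the pool in vitro to identify general growth defects.

Some cell wall mutants are misshapen while growing but look normal in stationary phase, so an overnight inoculum can hide a large colonization defect. How often this happens in E. coli is uncertain, so image yours in both phases in the inoculum medium. If any is abnormal only while growing, give half the cages in each cohort an exponential-phase pool at the same viable dose, and compare the arms, each corrected for its own input. Report the inoculum phase, and do not call a cell wall gene dispensable from overnight inocula alone.

Freeze the samples and send indexed amplicons in one batch, including a blank and a mixture of known composition. About 100,000 reads per sample is ample. Retain one total E. coli count per sample, because sequencing gives only proportions. Spotting 10 µL drops fits a whole dilution series on one plate.

Calculate each mutant's log ratio to wild type, corrected for input, and analyze its trajectory with mouse and cage accounted for. This separates poor establishment from gradual loss and helps reveal modest defects. Check the first cohort before starting the second. If the wild type tags diverge widely, use smaller pools or a higher dose.

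Confirm the few most interesting hits by pairwise competition and complementation, remembering that cross-feeding can hide metabolic defects in any mixed infection. If tagging is too much work, use qPCR across each deletion junction in pools of five or six. That needs no new strains, but requires validated primer efficiencies and struggles with differences below twofold.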